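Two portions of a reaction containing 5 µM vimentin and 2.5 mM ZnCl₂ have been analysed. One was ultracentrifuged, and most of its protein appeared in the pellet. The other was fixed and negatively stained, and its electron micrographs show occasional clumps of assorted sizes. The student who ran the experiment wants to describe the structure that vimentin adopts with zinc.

For each kind of structure, amount seen is proportional to amount formed × fraction retained. The pellet shows that much material formed, so sparse grids suggest low retention, probably through poor adsorption or washing, though neither is proven. Because that fraction is unknown and may vary with size, the clumps cannot be taken as typical. We must therefore bring retention close to one by eliminating transfer and washing. Mix protein and zinc on a slide, cover, wait 15 minutes without drying, and use differential interference contrast to find the large bundles where they formed.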